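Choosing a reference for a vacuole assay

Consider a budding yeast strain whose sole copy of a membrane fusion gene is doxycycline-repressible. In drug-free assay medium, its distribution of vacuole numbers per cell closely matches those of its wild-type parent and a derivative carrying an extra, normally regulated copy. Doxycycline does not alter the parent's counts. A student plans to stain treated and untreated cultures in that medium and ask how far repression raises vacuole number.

A repressible strain can be partly defective without repressor, as the Candida albicans ARF2 strain is despite normal growth and transcript level. In such cases, a within-strain comparison understates what the gene does. Here, however, the untreated cells match wild type in vacuole number itself, under the assay conditions. They are therefore a fair control for this trait, whatever their other traits may be. The student should count vacuoles in parallel treated and untreated cultures, repeat with independent cultures, and report the difference as the effect of repression.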